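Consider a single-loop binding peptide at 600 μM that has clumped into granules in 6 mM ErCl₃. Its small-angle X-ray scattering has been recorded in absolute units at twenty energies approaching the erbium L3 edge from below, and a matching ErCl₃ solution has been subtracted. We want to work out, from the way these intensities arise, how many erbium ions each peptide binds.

Every erbium ion, bound or otherwise, scatters with corrections f′ and f″. Squaring the total amplitude gives

I = P[Δρ² + 2f′Δρ·n_Er + (f′² + f″²)n_Er²],

where Δρ is electron contrast and P carries size and scale. Subtraction leaves any salt accumulated inside granules, so the metal density is n_Er = xn₁ + n₂, with n₁ and n₂ the number densities of peptide·Erₓ and ErCl₃.

A homogeneous sphere therefore reports about x + n₂/n₁, potentially tenfold too high. Instead, fit complex, salt and water as intermixed phases, and report x alone. Because they share P, bound their densities and fractions physically, and verify x by analyzing washed pellets.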